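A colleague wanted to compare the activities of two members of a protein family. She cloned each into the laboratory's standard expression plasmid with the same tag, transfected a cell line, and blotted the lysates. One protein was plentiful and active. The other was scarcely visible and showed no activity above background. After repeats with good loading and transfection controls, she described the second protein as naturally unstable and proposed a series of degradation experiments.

Compare both proteins in a second vector before calling either unstable or studying degradation. A common plasmid seems to cancel out of the comparison, but it can suppress one coding sequence much more than a related one, sometimes enough to explain essentially the entire difference. Repeats and the usual controls leave that possibility untouched.

1. Inspect candidate vectors between the promoter and start codon, and select one with a different 5′ untranslated region. This choice matters most, since a plasmid with another name may carry the same leader. Transfer both coding sequences with their tags and Kozak sequences intact. The strong protein must move too, because its level may also change.

2. Transfect every protein and vector pairing in parallel, using at least two plasmid preparations. Confirm with a lysate dilution series that faint and intense bands can both be measured.

3. Correct tag signals for loading and calculate R = scarce protein / plentiful protein within each vector. Compare R across repeated experiments, or test the protein-by-vector interaction on log signals.

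4. If R differs between vectors, report that dependence. If it comes close to one, drop the claim of inherently poor expression. If the gap survives, an intrinsic cause is more credible, and measuring mRNA and turnover is justified.

5. Repeat the activity assay at matched, measured abundance, using a different vector for each protein if necessary. Subtract the background from control cells, and verify specificity with a catalytically dead mutant that expresses normally. Equal amounts need not give equal activity.

The evidence for this effect is limited, and its frequency is unknown. The untranslated region may interact with the coding sequence to affect translation or mRNA stability, but that explanation is unproven.

If she cannot reclone, she should name the vector and cells, report lower accumulation under those conditions, and state that it may depend on the construct. Neither outcome describes endogenous abundance.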